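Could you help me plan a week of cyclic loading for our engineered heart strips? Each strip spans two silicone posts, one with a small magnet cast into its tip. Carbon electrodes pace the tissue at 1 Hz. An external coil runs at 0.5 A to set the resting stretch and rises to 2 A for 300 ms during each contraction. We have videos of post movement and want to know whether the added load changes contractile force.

Your magnet is cast into the post, so it transmits force to the tissue without having to travel and land. Continuous current causes trouble when free particles are meant to excite a heart, because they seem to need a long spell without field to loosen before each new impact. You have nothing loose to pin, and your electrodes supply the excitation. Keep the 0.5 A baseline, since removing it would change your intended resting stretch.

1. Calibrate deflection against current on posts without tissue, at the working coil distance. For small deflections, force equals post stiffness multiplied by displacement.
2. Trigger the coil from the stimulator so that the load arrives at the same phase of every beat.
3. Confirm on video that each electrical stimulus produces a contraction.
4. Monitor the medium temperature, because the coil is always dissipating heat.
5. Give control strips the same pacing and baseline without the 2 A step.
6. At the end of the week, measure twitch force in both groups at the same baseline current, with the step switched off.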